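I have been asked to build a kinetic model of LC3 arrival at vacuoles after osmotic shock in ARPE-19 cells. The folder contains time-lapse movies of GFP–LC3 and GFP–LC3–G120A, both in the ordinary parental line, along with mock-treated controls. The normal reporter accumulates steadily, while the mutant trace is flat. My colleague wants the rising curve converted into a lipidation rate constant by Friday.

That conversion assumes arrival requires lipidation. The flat trace cannot establish this, since the cells' own lipidated LC3 might be crowding out a mutant that could otherwise bind. That mechanism is unproven, but my model depends on excluding lipid-free binding.

I'll request movies of each reporter in ATG5 knockouts lacking LC3-II, alongside parental cells, and subtract each combination's mock trace. If both reporters reach vacuoles in knockouts, I need a lipidation-independent binding term. If vacuoles form but neither arrives, the assumption is supported. Until then, I'll label the fit an apparent recruitment rate.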